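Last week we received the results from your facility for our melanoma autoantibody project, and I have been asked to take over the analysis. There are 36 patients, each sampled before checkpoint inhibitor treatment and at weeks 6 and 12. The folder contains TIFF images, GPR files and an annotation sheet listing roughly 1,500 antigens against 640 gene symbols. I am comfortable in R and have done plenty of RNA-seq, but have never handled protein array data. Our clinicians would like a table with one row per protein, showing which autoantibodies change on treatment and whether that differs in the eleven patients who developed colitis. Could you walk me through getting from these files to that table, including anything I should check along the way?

I'd use limma, testing each antigen separately and summarising by protein last. Your 1,500 antigens probably include several fragments or isoforms per gene, so check the annotation first. Averaging them can bury a response confined to one, while keeping only the brightest can hide changes in the others if it has already plateaued at baseline.

The GPRs contain your intensities. Read them with read.maimages(source="genepix.median"), confirming which channel holds IgG. Inspect the TIFFs for smears and misplaced grids, and check flags, saturation near 65,535, controls and replicate agreement. Tabulate slide and batch against visit and colitis to expose confounding.

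Apply normexp background correction (offset around 50), take log2, median-centre arrays and average replicate spots. Skip voom. Keep antigens exceeding negative controls in at least three patients, drop those reacting with secondary antibody alone, and cluster samples. Each patient's visits should group together, which catches swaps.

Fit group by visit, plus batch, blocking on patient with duplicateCorrelation. Use eBayes(trend=TRUE, robust=TRUE) to test each week against baseline, and whether those changes differ with colitis. Ask about regimen, colitis onset, steroids and infliximab, which could confound that comparison.

For each contrast, combine antigen p-values per protein using Simes' method, then apply Benjamini-Hochberg across proteins. Report the lead antigen (smallest p-value), number of antigens agreeing, fold changes per group, their difference and FDR. Add counts of patients rising twofold, since autoantibodies are often individual. With eleven cases, treat colitis hits as exploratory and confirm by ELISA.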